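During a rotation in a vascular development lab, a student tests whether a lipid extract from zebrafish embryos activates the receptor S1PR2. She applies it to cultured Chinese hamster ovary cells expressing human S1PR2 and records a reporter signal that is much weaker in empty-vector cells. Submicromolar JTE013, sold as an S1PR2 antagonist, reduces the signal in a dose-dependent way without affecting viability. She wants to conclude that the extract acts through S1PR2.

**Question 1. When would the supplier's label be a poor guide to an antagonist's target?**

It can mislead when a drug characterized on mammalian receptors is used against zebrafish receptors in embryos. There, JTE013 at 50 µM in the water may leave S1pr2 overexpression uncorrected, and the nominal S1PR3 blocker TY52156 appears to act on S1pr1. Drugs for that setting are chosen by which receptors' overexpression phenotypes they rescue.

**Question 2. Does that concern apply to her assay?**

It does not. The fish supply only the extract. The receptor being blocked is human and sits in cultured mammalian cells, which is the kind of system the label describes. She can use JTE013 at ordinary cell culture concentrations without an embryo rescue panel.

**Question 3. How should she finish the analysis?**

She should subtract background, normalize to extract plus vehicle, and plot the response against antagonist concentration across independent repeats, with pure sphingosine-1-phosphate as a positive control. Together with the weak empty-vector response, the inhibition supports her conclusion that the extract activates S1PR2.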